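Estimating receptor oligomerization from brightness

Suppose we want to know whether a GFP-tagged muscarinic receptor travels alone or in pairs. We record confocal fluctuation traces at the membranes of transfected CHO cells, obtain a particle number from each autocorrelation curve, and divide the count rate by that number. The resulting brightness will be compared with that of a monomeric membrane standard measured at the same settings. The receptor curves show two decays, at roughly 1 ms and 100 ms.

Brightness is only as reliable as the particle number, which depends on how the earlier decay is assigned. The customary choice is blinking. Yet the detection volume extends well into the cytoplasm, where receptor carried on internal membranes can cross it in about a millisecond. Treating that motion as a dark state inflates the blinking-corrected particle number and lowers the inferred brightness, which can conceal oligomers.

Begin by calibrating the lateral radius w₀ and the axial-to-lateral ratio s. Then fit two mobile populations:

G(τ) = (1/N)·B(τ)·[(1 − f)·g₂(τ) + f·g₃(τ)] + G∞

g₂(τ) = 1/(1 + τ/τslow)

g₃(τ) = 1/[(1 + τ/τfast)·√(1 + τ/(s²·τfast))]

B(τ) = 1 − T + T·exp(−τ/τT)

Here N is the apparent number, f the fast share of the amplitude, and G∞ the baseline. B represents photophysics, with τT initialized at 5–10 µs and constrained far below τfast. From D = w₀²/(4τD), expect around 0.1 µm²/s at the surface and a few to twenty µm²/s inside.

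Next, validate the assignment on several cells. The decisive step is doubling the pinhole diameter, which prolongs diffusion but hardly affects photophysics. A fast time that ignores this change should be modeled as an exponential. Also compare the two models by weighted residuals, since adjusted R² discriminates poorly. Moving the focus inward should increase f without altering either coefficient, and surface-only labeling, where available, should nearly abolish f. A fractionation blot showing only full-length, membrane-associated protein argues against cleaved GFP. These controls are needed for each new construct, because few have been characterized and the intracellular carrier remains unidentified.

Finally, return to brightness. If the fast intracellular diffusion is real, the count rate mixes two pools, and f gives their molecular proportions only when they are equally bright. An oligomerization experiment cannot assume this. Confirm any claim about surface dimers with a membrane-impermeant label.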